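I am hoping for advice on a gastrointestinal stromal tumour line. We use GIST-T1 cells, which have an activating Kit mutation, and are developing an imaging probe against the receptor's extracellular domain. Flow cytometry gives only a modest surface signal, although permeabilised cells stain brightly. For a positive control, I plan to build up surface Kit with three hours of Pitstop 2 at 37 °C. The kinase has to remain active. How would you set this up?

Run a pilot first, because your positive control could end up with less Kit. In neoplastic mast cells, blocking clathrin appears to push active Kit into a raft pathway that destroys it within roughly three hours. Adding filipin to close that pathway can preserve it. The evidence for rescue is slim, results differ among laboratories, and your tumour cells may behave differently.

1. Make DMSO stocks of Pitstop 2 and filipin. The filipin must be fresh and shielded from light.
2. Seed matching cultures for microscopy and lysis. Assign each set to vehicle, Pitstop 2 only, filipin only and both drugs.
3. Dose at 50 µM Pitstop 2 and 1 µg/mL filipin, adding them at the same moment in the combined wells. Incubate for three hours at 37 °C without washing.
4. Give the microscopy set 20 minutes in 4% paraformaldehyde, then permeabilise and stain for Kit and transferrin receptor.
5. Blot lysates of the other set for both receptors and PI3K p85. Separate mature Kit from its precursor. In mast cells they run at about 160 and 145 kDa, but confirm the positions in yours.
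6. Calculate the fraction remaining as (mature Kit/p85 after treatment) divided by (mature Kit/p85 in vehicle).

Accept a condition only if that fraction is preserved and Kit outlines the plasma membrane. A transferrin uptake assay cannot answer either question. If Pitstop 2 lowers the fraction and the combination restores it, use the combination for your probe. Keep the filipin even if it does nothing alone, since its route matters once clathrin is blocked.

If you see no rescue, try a range of filipin doses with a membrane integrity dye, and consider drug binding by serum. Retaining Kit with a kinase inhibitor would defeat your requirement for an active receptor.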